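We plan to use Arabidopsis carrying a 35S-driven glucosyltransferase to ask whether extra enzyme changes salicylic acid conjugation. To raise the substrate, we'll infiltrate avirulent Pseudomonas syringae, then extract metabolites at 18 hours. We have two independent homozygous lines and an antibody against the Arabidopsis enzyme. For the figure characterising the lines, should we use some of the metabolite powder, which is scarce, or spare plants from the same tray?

Insertion-site effects are the usual concern, but your two independent lines cover that. What matters more is that one option documents the manipulation in one condition and tests its effect in another. A treatment brought in for one purpose changes much else in a cell, possibly including the very difference that you engineered.

Here the bacteria supply your substrate, but within about a day 35S output may also fall, hold or rise. Labs get different results, for unknown reasons. Infection may induce the native gene as well, letting wild type catch up. Spare plants could therefore overstate or understate the excess, and you might decide that extra enzyme does nothing when there was hardly any extra.

Use the powder, and infiltrate more leaves if necessary. Include untreated and 18-hour mock samples for wild type and both lines. Measure protein and total transcript against references shown to be stable during infection. Divide each line's infected level by its mock level to see what it retains, and by the infected wild-type level to see whether it still overexpresses. That second ratio belongs in your figure.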